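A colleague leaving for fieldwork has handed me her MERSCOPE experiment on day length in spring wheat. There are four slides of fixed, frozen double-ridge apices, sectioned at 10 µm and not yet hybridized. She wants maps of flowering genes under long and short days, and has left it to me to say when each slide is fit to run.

These apices may never turn see-through, and rejecting them for that would waste usable material. My test will be reduced autofluorescence plus prominent DAPI-stained nuclei.

First comes photobleaching in 70% ethanol for 3–8 hours, bracketed by identically exposed DAPI-channel photographs. After hybridizing and embedding, I will end the 47 °C proteinase K digestion at one day regardless of appearance, then park the slides in clearing buffer without protease (37 °C, 1–4 days). A run-day photograph decides whether to bleach 3 hours more before DAPI/PolyT staining. Acceptable brightness remains a judgment, which I will check against the first decoded slide.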